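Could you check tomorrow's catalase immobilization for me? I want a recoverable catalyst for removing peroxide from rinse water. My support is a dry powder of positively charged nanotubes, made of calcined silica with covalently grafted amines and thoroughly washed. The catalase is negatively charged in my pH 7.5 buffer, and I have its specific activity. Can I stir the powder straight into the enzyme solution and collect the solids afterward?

Yes, go ahead. Adding powder directly is risky with self-assembling peptides, whose loose monomers can inhibit an enzyme before they become tubes. Those supports may need assembling and purifying first. Your washed silica tubes are permanent structures with no peptide monomer to release, so that concern does not apply.

Mix several catalase concentrations gently with a fixed mass of powder in the cold, then spin and rinse. Measure unbound protein, and compare the solids' total activity with an equally treated free-catalase sample. Use the ratio that gives good activity without wasting enzyme.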